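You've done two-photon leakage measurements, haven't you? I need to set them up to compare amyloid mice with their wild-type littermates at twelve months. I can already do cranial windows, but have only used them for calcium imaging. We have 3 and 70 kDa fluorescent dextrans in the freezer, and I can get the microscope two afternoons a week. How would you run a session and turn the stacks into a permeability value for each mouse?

I'm an AI, so I haven't, but I'd measure leakage with the 3 kDa dextran and outline vessels with the 70 kDa, which barely crosses. If they're the same colour, use 3 kDa alone and segment the earliest stack.

Let windows settle for three to four weeks. Keep anaesthesia consistent, hold the mouse at 37°C and place a tail vein catheter. Take a baseline stack 50 to 150 µm deep in 2 to 3 µm steps, inject 50 to 100 µL containing about 10 mg/mL of each dextran, and repeat every 30 to 60 seconds for 30 minutes. Fix power and gain, without saturating vessels. Expect two or three mice per afternoon, with genotypes mixed and blinded.

Register the stacks, subtract baseline, and measure intensity in vessels and surrounding tissue, leaving a few microns' gap. Plot tissue/plasma intensity against integrated plasma intensity divided by current plasma intensity, estimating plasma as vessel intensity divided by (1 minus haematocrit). Multiply this Patlak slope by tissue volume over vessel surface area to get apparent permeability in cm/s. Average regions into one value per mouse.

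Mask autofluorescent plaques and avoid the surface, where meningeal dye seeps in. Pilot two mice first, and if 3 kDa leakage is undetectable, try sodium fluorescein.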